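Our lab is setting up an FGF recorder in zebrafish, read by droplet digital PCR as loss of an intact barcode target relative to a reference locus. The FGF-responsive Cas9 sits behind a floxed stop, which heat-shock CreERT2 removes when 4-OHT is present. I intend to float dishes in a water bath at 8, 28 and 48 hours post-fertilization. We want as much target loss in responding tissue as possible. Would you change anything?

Replace the later baths with 16 thermocycler pulses. CreERT2 probably appears only fleetingly after heating, so three isolated baths will barely outperform one, whatever the readout.

Keep the 8-hour bath (35 minutes, 37°C), then provide 10 µM 4-OHT continuously. At 24 hours, pipette each embryo into a separate PCR tube with 100 µl. Each pulse lasts 25 minutes at 37°C, with 45 minutes' recovery at 28.5°C. Exchange the drug after four pulses.

Editing should climb severalfold without added deaths, though deletions lengthen. This is lightly tested, so try both schedules on one clutch first.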